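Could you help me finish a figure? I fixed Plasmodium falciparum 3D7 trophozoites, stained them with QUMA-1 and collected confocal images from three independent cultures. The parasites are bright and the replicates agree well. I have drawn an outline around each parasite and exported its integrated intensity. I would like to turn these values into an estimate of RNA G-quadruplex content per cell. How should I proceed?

Each value adds up light from everything the dye has bound inside your outline, including the nucleus. Although QUMA-1 favours RNA in human cells, much of its signal in fixed P. falciparum appears to be nuclear and removable by DNase, while RNase removes only some. Your totals probably overstate RNA, however well they agree. Evidence for this is limited and qualitative, so test your own material.

Incubate parallel fixed, permeabilised slides for one hour at 37°C with buffer alone, DNase at about 0.12 U/µl, RNases A and T1, or both enzyme treatments. Stain with 1 µM QUMA-1 and DAPI, keeping an extra slide unstained. Check that DNase has removed the DAPI signal, then measure trophozoites of similar maturity, separating nucleus from cytoplasm where possible.

For each enzyme, estimate the sensitive fraction as (buffer-only − digested)/(buffer-only − unstained). Only fluorescence that survives DNase and disappears with RNase is a candidate for RNA quadruplexes. Until then, label the figure "QUMA-1 fluorescence", note the probable DNA contribution, and make no abundance claim.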